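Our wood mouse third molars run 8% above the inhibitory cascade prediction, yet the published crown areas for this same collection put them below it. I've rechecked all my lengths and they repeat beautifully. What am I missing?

My best bet is that you're comparing lengths with areas. Area also depends on width, and wood mouse molars differ in shape: the first is long and relatively narrow, while the third is short and rounded. Length ratios and area ratios from the same teeth can therefore fall on opposite sides of the prediction, however well the lengths repeat.

The arithmetic alone can matter. The model predicts M3 = 2 × M2 − M1, which doesn't survive a change from area to length, and the subtraction magnifies small differences in the first two teeth. An elongated M1 lowers the length prediction for M3, whereas a wide M2 raises the area prediction and a narrow M3 lowers the observed area. Squaring your lengths won't fix this, because that assumes all three teeth have the same shape.

To check, take 15 to 20 jaws, ideally ones in the published study, and measure area exactly as its authors did, whether as length times maximum width or as a traced outline. Those aren't interchangeable, since a rectangle overestimates a tapering M3 more than a squarish M2. Existing occlusal photographs should supply the widths or outlines. Calculate (M3 − 2 × M2 + M1)/M1 for each jaw using both lengths and areas, with a 95% confidence interval for each mean. If lengths fall above zero and areas below, you have your explanation and both datasets can be right.

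Neither is established as the better measure: area is the model's original variable, but length may be less tied genetically to body size. Test both and state the direction for each. If they disagree, look at the width ratios before proposing a developmental cause.

If you're already using comparable areas, check that you share the same prediction, as the theoretical line and a fitted regression can give opposite residuals. Next compare raw values tooth by tooth. A consistent difference in where you place the M1 and M2 contact, or in how you level the crowns, would repeat perfectly, and reading M2 just 2 to 3% too small could produce your whole excess.

Should the gap persist, restrict both datasets to the same specimens and wear classes, and ask the authors for their individual measurements and an annotated image.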